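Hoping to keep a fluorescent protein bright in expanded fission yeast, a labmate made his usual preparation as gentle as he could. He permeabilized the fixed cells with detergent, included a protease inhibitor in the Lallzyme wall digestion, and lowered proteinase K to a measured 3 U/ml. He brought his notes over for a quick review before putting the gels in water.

His cells may expand poorly or unevenly. When proteinase K is this low, Lallzyme's own protease activity seems to provide part of the protein breakdown that expansion requires, so he should repeat the preparation without the inhibitor. To preserve brightness, he should use no detergent before wall digestion and add 0.05% fresh glutathione when casting the gel. The mechanism is unproven, but he can check the effect by comparing the old and new batches, looking for roughly fivefold increases in both cell width and nuclear diameter.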